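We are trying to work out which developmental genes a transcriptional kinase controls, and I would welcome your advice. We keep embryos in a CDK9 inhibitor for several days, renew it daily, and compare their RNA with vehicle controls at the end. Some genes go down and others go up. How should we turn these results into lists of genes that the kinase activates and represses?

Endpoint data like yours arise from two processes, the drug's initial effect and the embryo's subsequent adjustment. Target phosphorylation falls first, but it can return despite renewed drug, possibly because more kinase is made. Individual transcripts can also overshoot while phosphorylation remains low. A gene that needs CDK9 may therefore land on your repressed list.

The essential addition is a collection within the first few hours. Take RNA and protein from both groups then, at intervals, and on the final day. Blot for polymerase II phospho-Ser2, total polymerase II, CDK9 and a loading control. Divide the normalised phosphorylation in treated embryos by that in controls of equal age.

Build your lists from the first collection where this value is well under one. A later return towards one points to adaptation, and any gene that changes sign may have rebounded regardless. Timing is poorly documented, so let your own series establish it. Check key genes with a genetic perturbation whose protein loss you have measured. Meanwhile, label your existing results as possibly compensatory responses to long treatment, with kinase activity unknown.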